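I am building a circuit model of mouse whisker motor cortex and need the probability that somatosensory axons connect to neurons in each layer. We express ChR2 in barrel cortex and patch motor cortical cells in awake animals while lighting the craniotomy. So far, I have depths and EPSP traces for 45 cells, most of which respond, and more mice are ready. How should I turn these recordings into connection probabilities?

Dividing responders by recorded cells would count relayed EPSPs as connections. You need to identify the direct ones, and in vivo you can do that with tetrodotoxin (TTX) alone. Strongly lit terminals keep releasing transmitter when spikes are blocked, while relays fail. The 4-aminopyridine (4-AP) that restores release in slices would add a convulsant you don't need.

1. In new recordings, measure EPSP size and onset using 2 ms pulses, singly and in short trains, at about 20 mW in a 400 µm spot. Weaker light blurs the timing difference.
2. Apply 1 mM TTX to the surface and wait until injected current evokes no spikes. The minimum dose is unknown, but a slice dose might leave deep neurons active and inflate your probabilities.
3. Replay the stimuli, and label cells with persisting EPSPs as connected.
4. In a subset, confirm that topical 20 mM NBQX with 30 mM AP5 removes the remaining response. Check sections for opsin-expressing cell bodies in motor cortex.
5. With roughly 15 cells spanning your depths, choose the pre-drug latency that best separates the outcomes. Expect about 5 ms. If the groups overlap substantially, keep testing with TTX.
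6. Otherwise, apply the cutoff to further cells without drugs. Your existing 45 qualify only if their illumination matched and their expression was comparable.
7. For each layer, divide connected cells by all cells tested, including nonresponders, and attach a binomial confidence interval.

You should recover this pathway's known preference for superficial layers. If even superficial responses all vanish in TTX, inspect the light and the expression before resorting to 4-AP. Recalibrate for targets deeper than those you tested, since less light reaches them.

Weak connections may escape this test, so enter your values as probabilities of detectable direct input, and see whether somewhat higher values change the model's behavior.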